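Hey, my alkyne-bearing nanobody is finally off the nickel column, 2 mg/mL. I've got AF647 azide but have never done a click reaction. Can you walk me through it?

First, desalt into PBS or HEPES/saline at pH 7.4, because imidazole from the column binds copper. Avoid Tris, EDTA, DTT and sodium azide too. I'm assuming a terminal alkyne. If yours is DBCO or BCN, just add three equivalents of dye and leave it overnight at 4°C without copper.

At roughly 15 kDa, your nanobody is about 130 µM. For a 100 µL trial, combine 40 µL of it with 44 µL of buffer and 1.5 µL of 10 mM dye in DMSO, about three equivalents. Separately premix 1.25 µL of 20 mM copper sulfate with 2.5 µL of 50 mM THPTA, then add that. Add 5 µL of 100 mM aminoguanidine to protect the protein, and finally 5 µL of freshly made 100 mM sodium ascorbate. Cap it, mix gently, and leave it dark for an hour at room temperature.

Stop with 5 mM EDTA and remove free dye with two passes through 7 kDa desalting columns. Scan an SDS-PAGE gel for fluorescence before staining, ideally alongside a no-copper control. Estimate labeling from A650 (extinction coefficient about 270,000), subtracting 3% of that reading from A280 for the protein. Aim for close to one dye per nanobody.

If labeling is low, the His tag may be soaking up copper, so double the copper/THPTA. Check antigen binding before you scale up.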